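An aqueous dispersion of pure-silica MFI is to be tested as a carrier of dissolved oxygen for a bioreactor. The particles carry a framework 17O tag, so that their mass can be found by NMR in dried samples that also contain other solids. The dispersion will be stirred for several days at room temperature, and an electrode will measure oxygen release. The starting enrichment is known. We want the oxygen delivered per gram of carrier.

The usual calculation divides the tag signal by the starting enrichment, which wrongly assumes that water leaves the framework alone. Even hydrophobic MFI exchanges oxygen with it at room temperature, often with almost unchanged diffraction. Label loss occurs in CHA and is expected in MFI.

Write the signal as S = kme, with calibration constant k, carrier mass m and current enrichment e. For released oxygen Q, delivery per gram is Q/m = Qke/S. Substituting the starting value e₀ inflates this by e₀/e.

Try keeping tagged powder dry and testing weighed, unlabelled MFI instead. Otherwise, split a small tagged portion, disperse half as planned and keep half dry. Dry both alike and compare short-flip-angle 17O magic-angle-spinning intensities per gram, counting a drop beyond scatter as loss. Obtain e from clean, dried carrier recovered at sampling, measured against a standard.

Will that certainly work? The exchange and the calibrated measurement are dependable. Dry storage is only worth trying, since retention isn't established, so check stored powder too. Calculate delivery with the remeasured e.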